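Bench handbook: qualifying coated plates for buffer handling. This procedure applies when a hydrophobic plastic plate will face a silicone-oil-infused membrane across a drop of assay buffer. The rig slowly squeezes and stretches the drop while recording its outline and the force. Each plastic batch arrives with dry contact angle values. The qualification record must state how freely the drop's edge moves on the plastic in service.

1. Cycle a sessile buffer drop's volume on the plastic before and after oil reaches it. Oil can migrate over a bridge and form a pinning ridge, so neither the dry values nor assumed lubrication is a safe guide. A widened angle range is the warning sign.
2. Estimate the oil's contact angle on the plastic. A finite angle means that it wets only partly, which allows a ridge.
3. Log radius and angle at each end of the bridge, because the ends respond differently. With pinning, the membrane end does almost all the sliding. The plastic's angle may span about double its dry range and show no plateaus.
4. Repeat with dyed oil, because a ridge can be invisible in silhouette.
5. Note which surface is uppermost. An infused surface on top tends to increase force hysteresis.
6. Enter the oil-exposed angle loop, stroke and speed in the record. The ridge explanation comes from indirect evidence on silanized glass with glycerol–water, so each plastic and buffer needs its own check.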